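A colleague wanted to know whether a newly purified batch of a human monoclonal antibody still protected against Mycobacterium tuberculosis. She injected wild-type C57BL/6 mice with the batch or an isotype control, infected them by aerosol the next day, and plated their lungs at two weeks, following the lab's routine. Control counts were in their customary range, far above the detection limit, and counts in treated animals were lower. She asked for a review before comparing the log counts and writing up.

The reviewer first checked which animals she had used. Harvest timing becomes a concern when a wild-type schedule is carried into mice with humanized Fcγ receptors, whose untreated lung burdens can be low at two weeks and catch up by four. Those mice call for a harvest near three weeks, with a second dose midway. Hers were wild-type C57BL/6, in which two weeks is workable, and her controls left ample room to see a reduction. The reviewer approved the experiment as it stood, and she compared log10 counts between the groups as planned.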